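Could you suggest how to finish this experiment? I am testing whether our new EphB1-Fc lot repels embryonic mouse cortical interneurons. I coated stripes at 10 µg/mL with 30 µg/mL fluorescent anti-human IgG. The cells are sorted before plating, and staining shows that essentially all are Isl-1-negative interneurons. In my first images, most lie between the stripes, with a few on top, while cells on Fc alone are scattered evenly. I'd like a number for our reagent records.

These patterns arise as cells land at random, migrate and turn away from the coated lanes, gradually filling the gaps. The dose can mislead when a culture also holds a population that might stop on the cue, because stopping may require more protein than turning. In that case, you would test about fivefold higher before calling evenly spread cells unresponsive. Your sorted culture contains just interneurons, and they already show the repulsion you want to measure. The standard dose is sufficient.

1. Keep the mixture at 10 µg/mL EphB1-Fc and 30 µg/mL antibody, and precluster it as before. If any of the old lot remains, run it in parallel as a reference.

2. Include Fc-only stripes at the same molarity and antibody concentration. They show whether the patterning itself moves cells.

3. Let the stripes adsorb for 30 minutes at 37°C, then cover them with laminin and poly-L-lysine. Add roughly 750 cells/mm² and culture for two days before fixing.

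4. Select fields using the stripe channel, so that cell positions do not influence your choice. Have someone unaware of the condition count somata on and off the stripes, using a fixed rule for those on a border.

5. Divide each count by the corresponding area to get a density, and report D_on/(D_on + D_off). An even distribution scores 0.5, and avoidance scores lower. A few cells on the stripes are normal, since repulsion is rarely complete.

6. Repeat with independent dissections, and treat each dissection as one replicate when comparing the cue with its control.

If Fc stays close to 0.5 and the new lot falls consistently below it, record the mean preference and its spread, note that the lot repels interneurons at 10 µg/mL, and put it into use.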